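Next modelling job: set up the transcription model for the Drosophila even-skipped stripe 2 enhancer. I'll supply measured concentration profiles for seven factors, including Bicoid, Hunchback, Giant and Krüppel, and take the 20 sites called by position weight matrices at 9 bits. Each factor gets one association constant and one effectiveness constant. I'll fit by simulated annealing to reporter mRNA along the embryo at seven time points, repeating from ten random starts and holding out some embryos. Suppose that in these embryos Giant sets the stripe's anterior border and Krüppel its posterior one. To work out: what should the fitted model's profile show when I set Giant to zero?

The obvious expectation is that the stripe spreads anteriorly. Bicoid and Hunchback are both abundant in front of stripe 2, and Giant is what keeps the enhancer off there. Removing it should release that activation while leaving Krüppel to hold the posterior border.

Could relying on predicted sites spoil this? A 9-bit cutoff will probably miss some weak real sites and admit some false ones. But each factor's association and effectiveness constants are fitted, so a site too many or too few can largely be absorbed by a change in those values. That makes the constants less trustworthy as physical measurements and may alter the exact size of the response, without changing its direction.

To change the qualitative result, the list would have to leave Giant with no usable site, or the fit would have to hand its job to another factor. The first would be obvious on reading the list of 20 sites. The second is unlikely, because the model must reproduce a sharp anterior border at seven time points, and Giant's measured edge is in the right place as that border forms. Bicoid and Hunchback remain high across it, and Krüppel rises on the opposite side. Giant repression is the readiest way to fit the data, and running the knockout on all ten fits will show how consistently they use it.

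The expectation holds. With Giant at zero, the profile should lose its sharp anterior border and become a broad band extending forward into the anterior Giant domain, as far as the activators and any remaining repressors allow. The peak may rise somewhat and shift forward. The posterior border should stay essentially where it was, since Giant is scarce there and the Krüppel profile I supply is unchanged.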